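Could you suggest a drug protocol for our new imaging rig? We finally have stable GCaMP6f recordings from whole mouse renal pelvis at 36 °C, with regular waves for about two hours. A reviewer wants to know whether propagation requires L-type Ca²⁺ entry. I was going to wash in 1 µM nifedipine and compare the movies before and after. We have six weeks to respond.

Replace the single treatment with parallel concentration series of nicardipine, isradipine and T-type-selective TTA-A2, plus timed vehicle controls. Cover 1 nM to 10 µM in log steps, equilibrating ten minutes and filming five. Nifedipine's effects here range from slight to complete, and the other two dihydropyridines can contradict each other. Persistence could reflect poorly blocked Cav1.3, whereas loss could involve T-type inhibition, though neither account is proven. Tell the reviewer that L-type dependence is supported if both act below 1 µM. Otherwise, report sensitivity drug by drug, treating TTA-A2 suppression as separate evidence for T-type involvement.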